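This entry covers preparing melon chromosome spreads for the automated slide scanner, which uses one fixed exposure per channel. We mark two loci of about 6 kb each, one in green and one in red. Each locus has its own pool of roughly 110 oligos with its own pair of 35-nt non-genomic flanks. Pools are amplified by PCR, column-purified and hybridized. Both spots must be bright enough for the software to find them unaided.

1. **Order four secondary oligos per pool, eight in all.** Remove the 2 nt beside the genomic segment from each flank to leave room for dye. Order both 33-mers and both reverse complements, labelled at each end in that pool's colour. Both PCR strands bind the chromosome, exposing four different flanks, so the obvious pair of secondaries would fill only half the sites.
2. **Premix each set at 10 µM.** Complementary secondaries can pair in solution, but this does not cancel their benefit.
3. **Amplify with matching labelled 20-nt primers and purify.** Each strand can then carry up to five dyes, against an average of three with two secondaries. Exonuclease treatment is unnecessary.
4. **Add about 1 µL of each probe and premix** to formamide, SSC and dextran sulfate mix, totalling 18–20 µL.
5. **Denature everything together.** Hybridize on the denatured slide overnight at 37°C and wash normally. The secondaries bind during this same incubation.
6. **Scan controls with zero, two and four secondaries at identical exposure.** Dye counts are ceilings and the supporting evidence is narrow, so confirm that brightness rises in that order.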